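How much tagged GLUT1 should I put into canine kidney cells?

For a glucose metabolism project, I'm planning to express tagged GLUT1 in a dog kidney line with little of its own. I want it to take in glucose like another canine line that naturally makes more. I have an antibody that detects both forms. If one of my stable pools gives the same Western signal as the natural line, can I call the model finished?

Measure glucose uptake before you call it finished. The reason for care comes from the cystine transporter SLC7A11. Its abundance broadly follows uptake across unmodified human cancer lines, yet a low line given a C-terminally tagged version can need more protein than a naturally moderate line to transport a similar amount. That finding doesn't establish the same behaviour for GLUT1 in dog cells, but choosing by transport serves your goal in either case.

Make several pools, with at least one giving more Western signal than the natural line. Run your usual glucose uptake assay on the pools, parent and natural line together, using unstressed cells and a specificity control. Take the natural line's uptake relative to the parent as your goal.

To see whether equal bands would have misled you, calculate (uptake per microgram of protein) ÷ (loading-normalised GLUT1 signal), using a single unsaturated blot. A consistently smaller value in the pools means they would have fallen short.

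Go with the pool that transports like the natural line, and accept a bigger band if it comes with one.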